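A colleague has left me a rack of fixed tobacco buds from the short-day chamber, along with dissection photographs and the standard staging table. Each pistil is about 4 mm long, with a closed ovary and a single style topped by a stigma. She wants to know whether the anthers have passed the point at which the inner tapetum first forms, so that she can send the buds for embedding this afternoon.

Carpels mislead when they are still unfused, because under short days that condition lasts about two days beyond the appearance of the inner tapetum. With such buds I would have to score both organs separately and order them by pistil length.

These pistils already have a closed ovary, a style and a stigma. They are well beyond fusion, which itself follows inner tapetum formation, so their appearance belongs to only one side of the event. I will read the table as usual, tell her the anthers have passed that point, and send the rack for embedding.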